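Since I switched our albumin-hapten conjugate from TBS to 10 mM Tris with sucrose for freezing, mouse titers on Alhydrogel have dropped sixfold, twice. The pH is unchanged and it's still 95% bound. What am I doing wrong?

My best bet is the lost salt, provided you freeze the conjugate alone. Sucrose adds no ionic strength and 10 mM Tris very little, and Alhydrogel can be less potent in low salt even with 95% bound. Salt screens the particles' charge and changes how they cluster, which may be why, though the effect needs confirming for your conjugate. Keep the sucrose for storage, but restore NaCl before adding Alhydrogel. Aim for 140 to 150 mM, which takes about 30 µL of 5 M stock per mL of final mixture, gel included. Mix for 30 to 60 minutes as usual and recheck binding. A dip to 70 to 80% is acceptable.

If you freeze the conjugate already on Alhydrogel, freezing is the likelier culprit. It irreversibly clumps the gel and cuts potency, sometimes with the protein still bound, and sucrose doesn't guarantee protection. Freeze the conjugate alone, then adsorb on the day. Graininess or fast settling beside a fresh preparation in the same buffer would give this away.

The other candidate is that the conjugate suffered during buffer exchange or freezing, through precipitation or loss of a labile hapten. Spin a thawed aliquot, measure the soluble protein, and compare it with the original material by ELISA using a known anti-hapten serum. Include a tube without alum in your binding assay, because precipitated conjugate pellets and looks bound. If it is damaged, start from fresh material and snap-freeze single-use aliquots in 5 to 10% sucrose.

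Before using more mice, run old and new sera on one plate, coated with the hapten on an unrelated carrier. This matters especially if your coating conjugate also changed buffer.

If the drop holds and the bench checks don't explain it, compare three groups of five using the same conjugate and alum lots: never-frozen in TBS, frozen in Tris/sucrose, and frozen with salt restored. Rescue by salt gives you your fix, while low titers in both frozen groups point to storage. Meanwhile, use your original TBS preparation for any cohort that can't wait.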